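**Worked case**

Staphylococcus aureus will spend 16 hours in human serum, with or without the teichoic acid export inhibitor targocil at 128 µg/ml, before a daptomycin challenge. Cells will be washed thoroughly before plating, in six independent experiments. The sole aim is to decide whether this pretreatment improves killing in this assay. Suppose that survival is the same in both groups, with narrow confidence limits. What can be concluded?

Drug carried onto the plates could distort the counts, but washing deals with that.

More interesting is the use of a compound known from laboratory medium in a body fluid. Organisms often withstand in natural surroundings what overcomes them in culture. Indeed, for unknown reasons, this dose of targocil leaves D-alanylated teichoic acid above broth levels in serum, whereas the first-step inhibitors tarocin A1 and tunicamycin prevent the rise. Anyone concluding that the polymer is irrelevant to survival would be overreaching.

Here, however, the claim concerns only the pretreatment, which is being tested directly. Whether it misses its target or hits it to no purpose, it fails to help. Compare the counts in the ordinary way, and report that targocil at 128 µg/ml gives no appreciable improvement in daptomycin killing in this assay.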